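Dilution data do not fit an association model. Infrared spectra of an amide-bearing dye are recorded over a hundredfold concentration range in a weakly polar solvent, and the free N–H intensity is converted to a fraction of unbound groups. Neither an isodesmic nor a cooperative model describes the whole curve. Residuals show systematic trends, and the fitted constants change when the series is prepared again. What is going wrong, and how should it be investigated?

Constants that change between preparations suggest a sample or measurement problem, so fix that before trying more models. The likeliest culprit is the dilute end, where water, baseline errors and adsorption matter most. If the reference is still partly associated, every calculated fraction is biased too. Slow equilibration comes next, followed by evaporation and path length errors.

Prepare two independent series in dry, alcohol-free solvent, diluting each sample directly from its stock. Use sealed, calibrated cells, matched blanks and a fixed temperature. Measure low, middle and high concentrations immediately, the next day, and after heating and cooling. History dependence indicates kinetics, so wait until the routes agree. Scatter mainly at low concentration calls for a longer path and pre-rinsed glassware.

Then fit the areas per unit path directly, letting the monomer absorptivity vary and allowing for free N–H at aggregate ends. The fraction of free groups is not the monomer fraction, and confusing them produces systematic residuals.

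If the misfit becomes reproducible, consider an intramolecular hydrogen bond or a competing aggregate. A bonded band persisting at high dilution suggests the former, while loss of isosbestic points in concentration-normalised UV-vis spectra suggests the latter. Fit both techniques together, or report the half-bonded concentration if no model is well constrained.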